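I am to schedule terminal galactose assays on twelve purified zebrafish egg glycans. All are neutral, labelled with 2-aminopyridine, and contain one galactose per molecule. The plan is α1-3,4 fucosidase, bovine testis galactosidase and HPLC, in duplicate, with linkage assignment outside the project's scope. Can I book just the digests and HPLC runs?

One enzyme will decide every call, which matters if the target has a form it cannot recognise. Staphylococcal typing designed around one livestock lineage mislabels another as human for that reason.

In zebrafish eggs, the elusive form is a β1-4 galactose sitting on the galactose of Lewis x. It resists the bovine enzyme and blocks fucosidase, producing false negatives. But that requires two galactoses in one molecule, and mine each have one. None can be capped.

I will book the ordinary workflow. Each glycan gets fucosidase to expose any Lewis x galactose, then galactosidase, alongside the usual standard and inactive-enzyme controls. I will score the shifts directly, with no additional structural work in the schedule.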